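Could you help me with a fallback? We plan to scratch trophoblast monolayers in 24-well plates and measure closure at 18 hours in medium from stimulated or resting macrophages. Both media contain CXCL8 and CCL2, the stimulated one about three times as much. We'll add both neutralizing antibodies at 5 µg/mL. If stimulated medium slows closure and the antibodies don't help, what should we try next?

Your hypothesis concerns a surplus, but your intervention is meant to remove the whole supply. When cells need some of a signal and are hindered by more, complete removal can exchange one impairment for another, and the two look alike in the readout.

Here the resting medium supplies the normal amount, and 5 µg/mL may leave far less than that. Closure would stay slow, and you could discard the right suspects.

Trophoblast migration probably needs baseline CXCL8 and CCL2 while being slowed by an excess, although the evidence is thin. So go down in dose before trying other mediators. Run 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in the scratch assay, with each antibody alone and both together, shifting the range for your antibodies' potency. Keep the steps twofold or smaller, because one doubling can lose a rescue. Put every dose in both media, with isotype wells matched for total IgG. Choose the lowest dose that brings closure near that of resting medium with isotype, without slowing the resting wells.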